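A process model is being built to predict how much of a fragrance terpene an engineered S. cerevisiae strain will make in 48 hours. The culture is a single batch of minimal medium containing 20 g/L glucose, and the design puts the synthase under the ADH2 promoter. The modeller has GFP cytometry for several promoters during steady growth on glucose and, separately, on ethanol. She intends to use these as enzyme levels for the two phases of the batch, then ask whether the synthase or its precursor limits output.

A cell's GFP signal arises from protein made earlier, less whatever has been degraded or diluted by growth. For concentration P, we can write dP/dt = k × m − (μ + d) × P, where m is transcript level, k is translation rate per transcript, μ is growth rate and d is degradation rate.

During steady growth on ethanol, P settles at k × m / (μ + d). In a glucose batch, ADH2-driven protein instead starts near zero and must accumulate after glucose exhaustion, when k may be low. This explanation is unproven, but the shortfall can be on the order of thirty-fold. Using the ethanol value could therefore make the model blame precursor supply when enzyme is lacking.

Promoters that start earlier have more opportunity to build up protein. HXT7 and SSA1 rise across the shift, peaking at roughly 24 and 48 hours, so SSA1 should lead this design. The procedure follows from what shapes the signal.

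1. Signal depends on the construct, so integrate SSA1, HXT7, ADH2 and benchmark TEF1 reporters at one locus with one terminator.

2. P depends on history, so use the production medium, buffered with 100 mM MES. Sample early, about every four hours around the shift, and until harvest, locating the shift through glucose and ethanol measurements.

3. Size and complexity affect brightness, so read 5,000 to 10,000 fresh cells and calculate N = FL / sqrt(FSC × SSC) from mean fluorescence and scatter.

4. Cells fluoresce naturally, so obtain Nref from a parallel GFP-free strain and report 100 × (N / Nref − 1).

5. Output needs both biomass and enzyme, so select for low early and high absolute late expression. Treat the curves as accumulated protein, which does not establish current transcription.

6. Evidence for SSA1 is sparse and reporter-based, so test the synthase behind the best two promoters, checking SSA1 for stress-induced leakiness. Calibrate the model against their growth and titre, since good growth alone can mean negligible production.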